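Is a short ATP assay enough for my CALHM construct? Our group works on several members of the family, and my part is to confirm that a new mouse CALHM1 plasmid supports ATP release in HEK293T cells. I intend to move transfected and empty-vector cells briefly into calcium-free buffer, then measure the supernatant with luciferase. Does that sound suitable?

It does. The family member for which this approach fails is mouse CALHM6. Brief calcium removal shows no release that depends on it, even though it contributes in macrophages stimulated for hours. Your plasmid encodes CALHM1, and calcium removal is an established trigger for that channel.

Plate the CALHM1 and empty-vector cells at the same density. Rinse them gently, then give each either calcium-free buffer or the same buffer with calcium, for your usual short interval. Collect the supernatants without disturbing the cells, and read them against ATP standards made up in the corresponding buffers.

For each transfection, take the calcium-free value minus the calcium-containing value. The amount by which the CALHM1 increase exceeds the vector increase is your CALHM1-dependent release. Measure LDH too, so that you would notice if one transfection were lysing much more than the other. If you see no signal, check expression and recovery of added ATP.

You have no need for immune stimulants or a long collection. Run the short assay you described.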